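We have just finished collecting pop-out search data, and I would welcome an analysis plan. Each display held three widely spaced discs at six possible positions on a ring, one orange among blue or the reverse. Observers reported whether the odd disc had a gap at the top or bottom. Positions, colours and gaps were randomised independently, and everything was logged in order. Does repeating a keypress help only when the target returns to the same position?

Answer that across several lags, because a benefit can be absent at other positions one trial back yet appear there from earlier responses.

Before dropping errors, code lags k = 1–8. Let R_k be +0.5 for a matching response and −0.5 otherwise, and code colour likewise. Record whether the current target's position then held a target, a distractor or nothing, and the distance d_k between targets.

Fit one mixed regression of reaction time on response, position category, their interaction and colour at all lags, with effects varying by observer. Test the different-position benefit at lag one, its average over a prespecified window such as lags 2–5, and their difference. Claim strict specificity only if both estimates exclude a meaningful benefit.

Then replace the response terms with H = Σ R_k λ^(k−1) g(d_k). Try g = 1 everywhere, g = 1 only at zero distance, and g = exp(−d/σ). Fit retention λ (0–1) and spread σ per observer by maximum likelihood, and compare AIC. Check held-out blocks and overlay predicted and observed lag profiles, since even the winner can mistime transfer. Evidence for delayed transfer is thin, so rely on your own estimate.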